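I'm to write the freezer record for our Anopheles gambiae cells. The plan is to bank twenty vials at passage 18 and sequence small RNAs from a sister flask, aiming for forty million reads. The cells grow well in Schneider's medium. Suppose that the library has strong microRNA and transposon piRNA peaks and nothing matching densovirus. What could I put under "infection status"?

I would be inferring that something is absent because a later consequence is absent. But anything that stops short of that consequence escapes the count. It reminds me of scoring impulsive rats only when they reach the reward port early, which misses all the false starts they abandon on the way.

My unfinished trip would be a virus that persists without being processed into small RNAs. I could label twenty infected vials as clean. The host peaks would vouch only for the library, and infected cells often grow well.

Mosquito stocks really can harbour densovirus with essentially no viral small RNAs, even when another stock of the line has masses, though the reason is unproven. So I could write only "undetermined; no viral small RNAs detected". To go further, I'll save total RNA from that flask and run random-primed RT-PCR for two viral amplicons and a ribosomal protein gene. A confirmed positive overrides the library, and a controlled negative earns "virus not detected".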